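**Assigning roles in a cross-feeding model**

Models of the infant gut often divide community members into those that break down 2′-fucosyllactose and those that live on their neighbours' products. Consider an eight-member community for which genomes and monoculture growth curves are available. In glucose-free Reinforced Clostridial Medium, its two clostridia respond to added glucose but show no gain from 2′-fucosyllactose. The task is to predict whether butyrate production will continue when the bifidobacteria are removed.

The prediction depends on those two negatives, which may reflect the broth despite healthy growth on glucose. A false negative would build in a dependence on bifidobacteria that does not exist.

Before assigning roles, culture both strains in yeast-Casitone and the original medium for 48 hours. Allow direct use wherever measured substrate depletion accompanies growth or acids above sugar-free controls. For unresolved strains, a GH95 fucosidase warrants further media mainly when it appears secreted or is paired with a fucosyllactose transporter.

Evidence for such masking is limited, and consumption in culture does not establish consumption in the gut.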